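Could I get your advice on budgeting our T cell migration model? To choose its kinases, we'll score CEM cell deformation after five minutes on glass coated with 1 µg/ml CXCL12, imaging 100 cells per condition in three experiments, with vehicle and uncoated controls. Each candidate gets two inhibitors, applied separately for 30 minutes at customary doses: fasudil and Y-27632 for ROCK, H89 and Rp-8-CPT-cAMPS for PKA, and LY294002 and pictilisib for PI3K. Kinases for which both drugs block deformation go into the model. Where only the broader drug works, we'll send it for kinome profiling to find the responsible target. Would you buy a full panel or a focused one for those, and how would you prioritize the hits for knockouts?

The likeliest reason you would end up ordering a panel is that H89 blocks deformation and Rp-8-CPT-cAMPS does not. At the customary 10 µM or so, H89 also inhibits ROCK. If fasudil and Y-27632 both work, your own experiment will already offer the simplest explanation, and profiling would probably rediscover it among many irrelevant hits.

There is also a risk in treating the selective drug's failure as evidence against its kinase. Customary doses come from other cells and stimuli. Rp-8-CPT-cAMPS enters cells relatively poorly and must compete with cAMP, so 30 minutes may leave PKA active while H89 inhibits the catalytic subunit directly. Pictilisib is weaker against PI3Kγ, a major route from CXCR4, than against the α and δ isoforms, and CEM cells generally lack functional PTEN, so partial inhibition may leave enough PIP3. I am less worried about this pair at around 1 µM pictilisib, but in either case you could pay to hunt an off-target when the intended kinase was responsible.

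A panel of purified kinases cannot tell you whether the other drug worked in your cells, and it would miss non-kinase targets, such as the bromodomain proteins bound by LY294002. Your imaging design worries me less, since the controls and three experiments should reveal a strong block.

I would buy neither panel now. Run the screen, and for any discordant pair, blot CXCL12-stimulated cells under the same dosing for phospho-PKA substrates or phospho-Akt. If the selective drug has not suppressed its readout, increase its dose or exposure and rescore. If it has, provisionally assign an H89-only effect to ROCK when both ROCK drugs block. Spend the knockout budget first on kinases supported by both drugs, probably ROCK1 and ROCK2 together, and consider a focused panel only for an effect that remains unexplained.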